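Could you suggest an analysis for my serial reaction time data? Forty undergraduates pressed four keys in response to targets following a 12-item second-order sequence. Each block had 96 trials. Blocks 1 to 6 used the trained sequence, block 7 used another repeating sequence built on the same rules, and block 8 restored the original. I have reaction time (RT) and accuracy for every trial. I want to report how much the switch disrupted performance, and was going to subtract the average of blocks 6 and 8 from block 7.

Score these blocks one repetition at a time, because your subtraction will probably understate the disruption. People can begin adapting within two or three repetitions, so much of block 7 may come after the worst is over. They also need time to readjust in block 8, which raises your baseline. Both changes shrink the difference.

1. Find each person's median correct RT for every 12-trial cycle, and plot the group curve across blocks 6 to 8.
2. Use windows chosen before you see that plot. Trials 3 to 26 make a sensible early window, since the first two targets of a second-order sequence cannot be predicted. Trials 73 to 96 give an equally long late window.
3. Calculate your main score: **initial cost = early median in block 7 − late median in block 6**. If training blocks show rest or warm-up effects, use block 6's early median as the baseline instead.
4. Calculate **adaptation = (early − late in block 7) − (early − late in block 6)**. The second bracket allows for ordinary drift within a block.
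5. Describe recovery separately, by following block 8 back towards baseline. If you need that block to correct for drift, discard its first 36 trials.
6. Report the whole-block cost as well. With comparable baselines, the amount by which it falls below the initial cost estimates what pooling hid.

Check split-half reliability before using these short windows to compare individuals. The windows are only suggestions, drawn from limited eye-movement evidence, so let your own data establish the size of the bias. If block 7 is flat, prefer the more precise whole-block score.

Finally, avoid calling the initial cost pure sequence knowledge, since a switch can slow responses whatever the person predicted. Separating strategies would require recording predictions, such as the last fixation before each target.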